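Tighter binding suggests faster reactions, so one might expect DNA to displace a strand from peptide nucleic acid at least as quickly as from DNA. It is roughly tenfold slower or worse, probably partly because stronger pairs must break. Rules learned on one material carry its properties into predictions about another.

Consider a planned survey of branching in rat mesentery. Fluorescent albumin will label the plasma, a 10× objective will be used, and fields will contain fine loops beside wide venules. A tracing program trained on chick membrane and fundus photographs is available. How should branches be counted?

Here too, knowledge is crossing between materials and may make the second resemble the first. The photographs supply the rule, as DNA did, and wide fluorescent venules may be the exception. Read as clusters of narrower vessels, they would exaggerate branching.

This is unconfirmed in mesentery. In skinfold chambers, however, such a program can convert a thick vessel into a network and count junctions repeatedly, giving up to about ten times the manual count despite matching lengths and good overlays.

Begin, therefore, with the widest venules. Mark their forks by hand in several pilot fields, then magnify the automated trace. It should show no loops within a lumen and no doubled markers. If these are frequent, count manually or retrain the program.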